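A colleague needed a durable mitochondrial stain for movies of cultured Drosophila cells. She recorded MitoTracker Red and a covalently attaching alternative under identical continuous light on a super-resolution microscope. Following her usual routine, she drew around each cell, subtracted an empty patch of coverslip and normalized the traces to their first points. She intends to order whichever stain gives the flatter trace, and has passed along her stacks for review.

The order should wait, because a flat trace does not show that mitochondria remain labelled. Dye released by light damage can settle in the endoplasmic reticulum, still inside her outlines and unaffected by subtracting empty coverslip. The stain that fades faster overall could actually last longer where she needs it.

She can reuse her stacks, switching to averaged raw images if reconstruction rescaled them. She should gently smooth a duplicate, run Otsu thresholding independently on each frame, and transfer those masks to the unsmoothed data. Retention is the masked mean minus background, divided by that same difference at the start. The frame at which a fifth is lost, together with final retention, should guide her purchase.

Her existing traces belong on the same axes. If they rise early or sit above the new ones, redistribution is likely, and line profiles against a reticulum marker can confirm it. She should also report outside-to-inside intensity and, as a separate damage score, when mitochondrial width at half maximum has grown by a quarter.

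The masking is no established standard, so she should check it visually and repeat it with nearby thresholds.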